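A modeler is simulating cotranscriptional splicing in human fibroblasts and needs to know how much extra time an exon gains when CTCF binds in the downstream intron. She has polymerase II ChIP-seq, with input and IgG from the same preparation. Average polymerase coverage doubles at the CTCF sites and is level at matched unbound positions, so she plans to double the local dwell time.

ChIP counts arise as depth × chromatin yield × pull-down efficiency, whereas input counts reflect only depth × yield. Yield alone can double or triple here, despite flat IgG, flat controls and mappability correction.

Dividing ChIP by input therefore cancels yield, and dividing again by controls cancels depth:

R = (ChIP/input at CTCF)/(ChIP/input at controls).

Apply Fisher's exact test to these four counts. R near one supports no added delay. Larger values can reflect input dips or nonspecific pull-down, especially at active promoters and highly transcribed genes. Inspect input and confirm pausing by GRO-seq before changing dwell times.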